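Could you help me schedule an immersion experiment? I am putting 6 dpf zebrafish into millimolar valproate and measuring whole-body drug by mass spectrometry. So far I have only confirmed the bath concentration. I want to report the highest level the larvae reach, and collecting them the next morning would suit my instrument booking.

Collect on the first day too, because the morning sample could miss the maximum badly. Uptake and elimination can change during exposure, letting internal drug fall while the bath stays constant. Plan for valproate to reach only a few percent of the bath at one hour, then lose about two thirds overnight.

Harvest at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, pooling at least six larvae each time. Report the highest observed level with its time. Not every laboratory sees this decline, so test it on three separate days.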